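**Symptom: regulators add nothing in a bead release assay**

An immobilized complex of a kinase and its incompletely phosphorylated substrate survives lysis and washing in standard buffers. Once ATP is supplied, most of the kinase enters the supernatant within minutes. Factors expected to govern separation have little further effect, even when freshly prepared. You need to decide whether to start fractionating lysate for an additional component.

**Likely cause.** This pattern can develop when washing removes the ADP left by catalysis. ATP fills the vacant pocket directly, bypassing the slow exchange on which the regulators would act. Fresh regulators cannot correct that.

**Remedy.** Reload the kinase before fractionating anything.

1. Resuspend the beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Add 10 µM ADP to half, keeping the rest as a control. Increase the incubation until release by ATP alone reaches a minimum. Keep ADP present from then on.
3. Test both sets with buffer, 100 µM ATP, regulators, and ATP with regulators. The nucleotides compete, so optimize their ratio and match it in all loaded tubes.
4. Track kinase per unit of bound substrate, relative to time zero, over 15 minutes at 16 °C.

**Interpretation.** Low basal release that regulators overcome supports the diagnosis, although only a direct ADP dissociation assay establishes faster exchange. Experience with this fix is limited to one complex. If the two sets behave alike, investigate lost partners, membranes or phosphatases.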